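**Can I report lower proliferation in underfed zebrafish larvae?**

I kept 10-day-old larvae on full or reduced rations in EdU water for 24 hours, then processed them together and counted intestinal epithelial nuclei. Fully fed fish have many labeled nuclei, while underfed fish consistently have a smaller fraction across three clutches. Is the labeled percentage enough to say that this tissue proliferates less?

Yes. The concern with EdU baths at this age involves germ cells, which can remain negative despite dividing, even when nearby tissues label. Evidence differs between labs, so anyone scoring germ cells should check labeling against cell counts over time.

You counted intestinal epithelium, which is somatic and clearly labels in your fed fish. Calculate 100 × labeled epithelial nuclei / all epithelial nuclei in the same gut region of each larva. Compare rations with larvae as replicates, allowing for clutch and tank, and report the lower labeling as reduced proliferation.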